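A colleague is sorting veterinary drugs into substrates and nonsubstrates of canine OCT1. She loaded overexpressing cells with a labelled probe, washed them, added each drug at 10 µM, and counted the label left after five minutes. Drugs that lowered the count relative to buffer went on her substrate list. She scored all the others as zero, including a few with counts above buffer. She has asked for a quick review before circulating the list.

The wells with counts above buffer may contain some of the substrates she is looking for. Her scoring assumes that a transported drug always drives probe out. An OCT1 substrate can also hold probe in, roughly doubling retention within two minutes at a concentration well below its uptake Km. Accumulation followed by blockade from inside is one unproven explanation. The size is poorly established beyond a single pair, so the canine transporter needs its own checks.

First, and most importantly, she should restore the actual treated-to-buffer ratios and relabel the zeros as unresolved. Each needs direct measurement of drug uptake in OCT1 and empty-vector cells before being called a nonsubstrate.

Second, where kinetics are available, she should estimate internal exposure by multiplying Vmax × S/(Km + S) by time and dividing by cell water. Modest outside occupancy can still deliver tens of micromolar inside within a minute.

Third, she should test uptake of 2 µM probe with 20 µM drug, and then the reverse, since interactions can be asymmetric. Inhibition in percent is 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. A value near zero does not show that efflux is unaffected.

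Fourth, she should retain out-of-range values. Repeated negative values indicate enhanced accumulation, which she should confirm across about 0.3 to 50 µM of each compound. Values over 100% may reflect stimulated efflux.

Fifth, she should follow efflux over time after a 60-minute load and two washes, sampling with and without drug at zero, 30 seconds, and 2, 5 and 10 minutes. Simple exponential loss predicts ln(ratio) = (k_buffer − k_treated) × t, so an early rise followed by a plateau should not be forced into that fit.

Finally, she should repeat the efflux in empty-vector cells to see whether the extra retention requires OCT1.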